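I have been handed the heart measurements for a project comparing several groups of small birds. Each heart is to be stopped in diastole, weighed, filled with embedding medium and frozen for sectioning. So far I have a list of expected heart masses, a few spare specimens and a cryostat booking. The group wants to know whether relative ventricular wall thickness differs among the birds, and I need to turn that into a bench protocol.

My instinct is to recreate the volume in life, but the heart has to survive freezing. The medium presumably swells just as the wall stops stretching. Even a single stroke volume can tear the right ventricle, however sound it looks after injection, and an end-diastolic fill would be roughly triple what I need.

I will therefore give each ventricle half a predicted stroke volume, or 0.5 × 0.175 × M^1.05 mL for a heart of M grams. At 2 g, that means 0.18 mL. Any excess comes out before freezing.

The best fraction is unknown, so my spares go first. Tears will mean reducing it, while collapsed chambers will mean checking for leakage. Then I will fix one fraction for everything.

Slanted cuts inflate thickness, so I must align the long axis before freezing. I will photograph with a scale every 500 micrometres and keep the two most apical consecutive levels containing the muscular right atrioventricular valve. For intact hearts, I will average ten readings along each free wall at each level and divide by the diameter of a circle matching that section's total area.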